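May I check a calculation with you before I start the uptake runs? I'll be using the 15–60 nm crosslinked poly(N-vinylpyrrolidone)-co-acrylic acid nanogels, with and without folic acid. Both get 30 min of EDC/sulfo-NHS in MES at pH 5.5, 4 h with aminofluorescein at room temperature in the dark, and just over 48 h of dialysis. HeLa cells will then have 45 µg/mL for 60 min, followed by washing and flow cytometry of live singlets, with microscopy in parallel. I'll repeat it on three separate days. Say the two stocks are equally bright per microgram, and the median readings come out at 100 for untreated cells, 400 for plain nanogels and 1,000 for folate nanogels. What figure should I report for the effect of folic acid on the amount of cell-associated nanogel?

The untreated cells give you 100 units of autofluorescence, so that comes off both readings first. That leaves 300 for plain nanogels and 900 for folate nanogels. Since the stocks are equally bright per microgram and the doses match, no brightness correction is needed, and 900 divided by 300 is 3. Dividing the raw readings would give 2.5 and understate the effect.

That assumes the fluorescence travels with the particles, so I'm wondering about dye that is merely trapped and might leak out. These are water-swollen, hydrophilic gels, though, and aminofluorescein is small and anionic near neutral pH, so there is little to hold it through two days of dialysis. To matter, a large amount would have to stay put for 48 hours, escape during your one-hour incubation, enter cells despite its charge and survive the washes. That is an unlikely combination, and both preparations have had the same labelling and cleanup, so I wouldn't adjust anything for it.

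Work out the background-subtracted ratio separately for each day, using that day's untreated cells, and give the average and spread of the three. Your term "cell-associated" is the right one, as the cytometer counts both surface-bound and internalised particles.

On these numbers, report that folic acid gives a 3.0-fold level of cell-associated nanogel relative to the plain particles, which is a 200% increase.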